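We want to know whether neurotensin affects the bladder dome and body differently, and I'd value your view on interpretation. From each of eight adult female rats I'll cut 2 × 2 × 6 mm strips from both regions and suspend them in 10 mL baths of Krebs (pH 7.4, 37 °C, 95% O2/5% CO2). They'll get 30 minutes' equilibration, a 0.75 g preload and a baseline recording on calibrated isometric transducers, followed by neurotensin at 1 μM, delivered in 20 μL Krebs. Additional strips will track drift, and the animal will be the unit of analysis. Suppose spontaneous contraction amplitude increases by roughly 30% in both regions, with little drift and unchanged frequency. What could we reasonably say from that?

Let's start with what else happens when we add the peptide. Bladder strips are stretch-sensitive, so could pipetting itself enlarge their contractions? We're putting 20 μL of Krebs into 10 mL of Krebs, a volume change of 0.2%. Even at room temperature, that cools the bath by only about 0.03 °C, and the strips are already being buffeted by continuous bubbling. A jet aimed at the tissue might give us a brief blip, but hardly a 30% rise across successive contractions. We can set that aside, and giving the drift strips the same 20 μL costs us nothing.

Next, we might wonder whether the strips are still settling after 30 minutes, since spontaneous activity can build with time. To explain our result, that growth would have to approach 30% over the recording period. Our parallel strips show little drift, so it doesn't.

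Then we come to how far one concentration takes us. At 1 μM we may well be near the top of the response curve, where regions with different sensitivities could look alike. That limits the breadth of our claim, but leaves the observed effect intact.

So we can reasonably say that 1 μM neurotensin increases spontaneous contraction amplitude by about 30% in both dome and body strips from adult female rats, without a detectable change in frequency, and with no evidence of a regional difference at this concentration. We'd report the within-rat difference between dome and body responses with its confidence interval, which tells us how large a difference we could have missed. Claiming equal sensitivity would take concentration-response curves in both regions.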